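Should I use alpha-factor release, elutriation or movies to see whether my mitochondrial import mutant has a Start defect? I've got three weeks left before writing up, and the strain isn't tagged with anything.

Use movies. Brightfield gives you birth size, G1 duration and growth rate without tags, which helps separate a Start defect from the slow growth common in import mutants.

1. In week one, pilot mutant and parent side by side on 1.5 to 2% agarose pads in synthetic complete glucose medium. Seed log-phase cells sparsely and image every 5 minutes for 8 to 10 hours at 30°C, or the temperature your allele requires. Check for petites too, since losing mitochondrial DNA itself slows G1.

2. In week two, film three independent cultures, aiming for at least 100 daughters per strain in total. Include the parent on a carbon source that brings it near the mutant's growth rate. Segment with YeaZ or outline by hand, and record cells that never bud.

3. In week three, compare minutes from birth to budding at matched birth volume. Moderately slow growth should barely change this time, which your slowed parent lets you check. A longer G1 then supports a G1/S delay even if cells bud no larger, whereas normal timing with smaller budding size points to slow growth. If the mutant takes much over two hours to double, a longer G1 with less volume gain is ambiguous.

If movies fail, measure size and budded fraction from still images, alongside doubling times. Elutriation is worthwhile only if someone nearby runs it routinely. Skip alpha-factor, because arrested cells outgrow the size control you want to test.

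In the write-up, call your measurement time from birth to budding, since bud emergence follows Start and is only a proxy for it.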